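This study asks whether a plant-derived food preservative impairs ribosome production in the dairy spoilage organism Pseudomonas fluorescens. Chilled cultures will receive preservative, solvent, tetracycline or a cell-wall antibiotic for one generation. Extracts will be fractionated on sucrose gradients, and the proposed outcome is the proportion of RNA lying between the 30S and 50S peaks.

That proportion alone will not establish precursors. In cold E. coli, lengthy vancomycin exposure can generate similarly sedimenting material, possibly through lysis. Whether Pseudomonas behaves likewise is uncertain, so our wall control may also develop peaks.

We will add [14C]-uridine at dosing and sample every arm at 1%, 15% and 100% of a generation, relying on harvests preceding any lysis or wall-control peak. A particle will qualify as a precursor only if it emerges early, carries immature rRNA and assembly factors, and matures after washout into 1000-fold excess unlabeled uridine, judged against a solvent chase.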